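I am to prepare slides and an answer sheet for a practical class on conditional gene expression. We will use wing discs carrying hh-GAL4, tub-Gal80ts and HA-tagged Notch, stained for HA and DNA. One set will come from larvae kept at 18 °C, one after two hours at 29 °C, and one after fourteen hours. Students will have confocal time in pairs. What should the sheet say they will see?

The middle sample tempts me to interpolate. If strong expression takes all night, a small fraction of the night ought to give next to nothing. But that treats a tissue as though it were one cell. Individual cells probably leave repression at different times, so some can be plainly positive while most show nothing.

If I write "blank" for that slide, a student who finds a real labelled cell will be told that it is dirt or leakiness. One who views only the apical surface may agree with me and get the mark.

The sheet should say that two hours of release already gives detectable Notch in single, well-separated posterior cells, in endoplasmic reticulum puncta around the nucleus. The subapical honeycomb belongs to the fourteen-hour slide. I will promise no percentage of positive cells, and will label the staggered escape as an untested explanation.

I will have students search at high magnification, focus through the whole cell height, and compare with the anterior compartment. I will add calnexin so that they do not call the puncta endosomes. For an extension, I will return some two-hour larvae to 18 °C for another two hours, to show the protein reaching the apical membrane of individual cells.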